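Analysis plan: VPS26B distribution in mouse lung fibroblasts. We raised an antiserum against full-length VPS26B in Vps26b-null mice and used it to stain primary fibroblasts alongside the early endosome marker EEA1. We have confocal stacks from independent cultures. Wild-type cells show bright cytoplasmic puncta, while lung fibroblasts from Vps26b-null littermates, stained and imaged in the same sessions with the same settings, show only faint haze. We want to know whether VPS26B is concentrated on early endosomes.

Measure the antiserum signal on endosomes and interpret it as VPS26B. Outline the endosomes using only the EEA1 channel, subtract the background estimated from the null cells, and divide the mean intensity inside the outlines by the mean in the surrounding cytoplasm. Repeat with the outlines shifted within the cytoplasm to estimate chance enrichment. Average within each culture, and treat cultures from separate animals as the replicates.

The identity of the signal would be in doubt if it rested only on how the serum was raised. A knockout host can make antibodies against paralogs that it still expresses, and VPS26A also occupies endosomes. In cells with little VPS26B and plenty of VPS26A, the wrong protein could supply convincing puncta.

Here the puncta are missing from matched cells lacking VPS26B, which establishes that they depend on the target under these staining conditions. Neither a survey of paralog abundance nor adsorption of the serum is needed. If enrichment consistently exceeds the shifted control, report that VPS26B is concentrated on early endosomes.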